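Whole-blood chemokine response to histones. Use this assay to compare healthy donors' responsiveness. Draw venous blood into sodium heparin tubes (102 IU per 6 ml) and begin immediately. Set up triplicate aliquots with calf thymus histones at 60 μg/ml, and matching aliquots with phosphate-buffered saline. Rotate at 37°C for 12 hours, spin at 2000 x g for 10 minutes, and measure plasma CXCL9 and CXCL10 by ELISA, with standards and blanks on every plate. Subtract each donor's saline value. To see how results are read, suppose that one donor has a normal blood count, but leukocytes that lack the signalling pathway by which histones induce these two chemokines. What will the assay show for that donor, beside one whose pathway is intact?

I'll follow the chemokines from their source. Blood cells hold little ready-made CXCL9 or CXCL10, so a substantial rise requires transcription and secretion, mainly by monocytes. Whatever was already circulating appears in both sets of tubes and is subtracted. Some new chemokine will stick to cells or be trimmed by proteases, but those losses should be similar in both donors and cannot create a response.

Could histone injury produce a signal without the pathway? Damaged cells would have to spill amounts comparable to 12 hours of induced synthesis, and they have no such store. Debris could stimulate surviving cells by other routes, but plasma proteins and heparin strongly limit histone toxicity at 60 μg/ml, so I expect little of that.

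That same binding makes me wonder how much stimulus remains. The tubes give 17 IU/ml of heparin, roughly 100 μg/ml, enough to complex much of the histone. This could appreciably shrink the normal response, although preventing membrane damage need not abolish receptor signalling. Both donors get the same heparin if the tubes are filled equally, and it would erase the contrast only if neutralization were essentially complete. If known healthy donors also came out flat, I'd switch to hirudin before calling anyone unresponsive.

I expect the donor lacking the pathway to give saline-subtracted values near zero for both chemokines, despite the normal blood count and perhaps measurable baseline levels. The intact donor should show a rise above saline, so the deficient donor will read as a non-responder beside them.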